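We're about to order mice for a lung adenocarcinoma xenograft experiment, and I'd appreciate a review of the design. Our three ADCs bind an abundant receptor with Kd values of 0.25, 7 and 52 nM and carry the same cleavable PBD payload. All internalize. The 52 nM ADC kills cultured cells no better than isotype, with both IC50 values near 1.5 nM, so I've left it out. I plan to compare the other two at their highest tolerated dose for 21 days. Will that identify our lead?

Put the 52 nM ADC back in, as long as the conjugate is of good quality and binds cells specifically when titrated well past its Kd. Apply those same criteria to the others.

At your isotype IC50, its estimated occupancy, C/(C + Kd), is 1.5/53.5, or about 3% without avidity. Nonspecific killing therefore masks whatever targeting it offers. It may still perform best in mice, because tighter antibodies often stall near blood vessels and disappear faster through receptor uptake.

Next, replace the single high dose, which invites a tie, with a series falling about threefold per step until responses differ. Keep molar doses and drug loading equal across candidates, and include the isotype ADC. Extend observation to six or seven weeks so that regrowth can appear.

To check the mechanism, stain tumors for human IgG after 24–72 hours and collect serum for three weeks or more, since early exposure may be indistinguishable.

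Your lead is the tolerable ADC with the most durable low-dose response. Evidence favoring moderate binders is still slim, so let this comparison decide.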